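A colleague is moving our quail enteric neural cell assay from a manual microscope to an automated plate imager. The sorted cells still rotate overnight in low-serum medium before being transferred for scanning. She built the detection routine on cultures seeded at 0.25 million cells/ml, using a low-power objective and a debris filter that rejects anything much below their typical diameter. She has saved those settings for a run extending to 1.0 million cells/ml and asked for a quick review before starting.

The settings were tuned on the easiest sample. These aggregates restrict their own growth, but that does not give them one standard size. Beyond roughly 0.5 million cells/ml, expect diameter to drop and number to climb faster than cell input. Her filter could discard real aggregates, while coarse resolution could merge neighbours. Both errors would raise the reported diameter and lower the count, making size look reassuringly constant.

She should rebuild the routine on a pilot at 1.0 million cells/ml, beginning with 20× phase contrast and checking the software's outlines by eye. Small or loose clusters need their own reported category, with the rules then locked for all wells.

The sparsest culture should determine how many fields are needed for sizing: divide a target of at least 50 aggregates by its count per field. Totals require scanning the entire sample.

Support for this density effect comes from a single laboratory, so she should establish where it begins, and how strong it is, in separate cell preparations with matched rotation, timing and composition.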